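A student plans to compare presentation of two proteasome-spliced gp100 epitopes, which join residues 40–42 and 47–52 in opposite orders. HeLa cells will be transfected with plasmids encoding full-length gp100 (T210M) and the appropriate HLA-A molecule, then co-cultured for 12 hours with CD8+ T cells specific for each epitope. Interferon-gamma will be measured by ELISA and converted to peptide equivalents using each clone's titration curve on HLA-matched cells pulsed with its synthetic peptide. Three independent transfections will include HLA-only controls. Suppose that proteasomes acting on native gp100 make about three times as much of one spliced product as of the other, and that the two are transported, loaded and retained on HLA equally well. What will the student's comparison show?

The ELISA responds to interferon-gamma released when T cells recognise peptide–HLA complexes. Raw cytokine values therefore reflect both epitope abundance and each clone's sensitivity. Converting them through each clone's own titration curve corrects for sensitivity, provided the responses lie on the rising part of the curves. Since the peptides load and persist equally well, their peptide equivalents can reasonably be compared.

One concern is that T210M could alter gp100 processing. To distort the comparison, it would have to favour one splicing order substantially over the other, by threefold to erase the difference. Residue 210 lies about 160 residues from the segments being joined, and proteasomal cleavage and splicing depend mainly on local sequence in an unfolded substrate. The substitution could affect cleavage nearby, or perhaps overall protein turnover, but a turnover change would scale both products together. A selective effect of the required size is unlikely.

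Another concern is signal arising without the intended epitope. If neither spliced peptide were presented, the gp100 transfectants should resemble the HLA-only controls, which capture responses to HeLa cells, transfection and the introduced HLA. Those controls would miss cross-recognition of another gp100 peptide, including the opposite splice product. However, reversing the segments changes both the anchor positions and the residues facing the T-cell receptor, so appreciable cross-recognition is improbable and is easily checked by pulsing with the other peptide.

The comparison should thus show both epitopes above the HLA-only background, with roughly three times as many peptide equivalents for the product that the proteasome makes more abundantly. The raw interferon-gamma values need not differ threefold. The calibrated values describe relative presentation rather than absolute numbers of complexes per cell, and T210M should not materially change their ratio.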